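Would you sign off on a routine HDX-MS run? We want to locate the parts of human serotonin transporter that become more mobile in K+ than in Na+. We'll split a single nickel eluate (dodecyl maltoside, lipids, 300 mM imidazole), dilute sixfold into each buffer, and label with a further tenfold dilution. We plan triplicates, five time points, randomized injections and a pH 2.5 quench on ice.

The step I'd question is relying on a split stock to make its other contents irrelevant. Splitting ensures that both halves get the same exposure. Once you put them into different states, they may differ in sensitivity, and that difference goes straight into your result.

Your halves will sit in 50 mM imidazole, falling to 5 mM at labeling. This transporter is largely indifferent to imidazole in Na+, whereas in K+ it gains deuterium in regions including TM10 and TM12 with the C-terminal helix. You could report that gain as potassium-driven mobility. Neither the mechanism nor a safe concentration is known.

So the imidazole can't be assumed to cancel, and I'd sign once you add a buffer exchange. Use dialysis or size exclusion into each target buffer, keep detergent and lipids as they are, and confirm ligand binding afterward. If you want to retain simple dilution for later runs, first show that adding imidazole back, at your carryover levels and matched pH, changes uptake in neither ion.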